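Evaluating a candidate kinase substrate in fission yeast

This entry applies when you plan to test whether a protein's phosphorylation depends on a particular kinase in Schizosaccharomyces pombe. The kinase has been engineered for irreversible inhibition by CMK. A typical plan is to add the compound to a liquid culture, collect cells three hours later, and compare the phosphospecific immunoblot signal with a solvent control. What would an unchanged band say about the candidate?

A late band reflects all the phosphate removed and added since dosing, so a signal that fell and recovered can look untouched. Such recovery occurs in budding yeast with sensitized Bur1, Ctk1 or Kin28, in one strain background. There, CMK inhibition fades in liquid within about a cell cycle, although plates containing it block Bur1 and Kin28 strains for days. Reports differ between laboratories, and the behavior in fission yeast is not established, so test it directly.

Starting from the budding yeast doses, spot threefold dilutions of strain and parent on agar with 10 µM CMK or DMSO, and compare with liquid growth. Then add 20 µM CMK at your working density. Blot both strains at 0, 15, 60 and 90 minutes and at your three-hour endpoint, probing a site known to require the kinase.

If nothing falls, check the allele, stock and readout. If the signal stays down, one dose is adequate. If it rebounds, you have detected fading, though not its mechanism, and should judge the candidate from samples taken before the rebound.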